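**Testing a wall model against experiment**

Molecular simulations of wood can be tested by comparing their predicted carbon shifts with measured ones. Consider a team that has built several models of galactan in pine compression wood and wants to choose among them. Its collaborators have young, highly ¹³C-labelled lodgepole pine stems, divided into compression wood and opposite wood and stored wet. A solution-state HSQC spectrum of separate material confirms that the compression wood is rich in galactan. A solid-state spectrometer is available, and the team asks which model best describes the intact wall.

The ranking can be no better than the experimental shift list. Solution values describe a polymer removed from its native surroundings, while the familiar solid-state route, fast-recycle direct-polarisation INADEQUATE, works best on mobile chains. Compression-wood galactan is comparatively immobile and disordered even if it has never dried. Its broad resonances merge with cellulose, leaving INADEQUATE with too few connections for a complete list.

This behaviour is documented for only a narrow range of young pine wood, so check it first. Compare a 1D cross-polarisation (CP) spectrum with direct-polarisation spectra recycled at 2 s and 20 s. Narrow galactan signals favoured by the shorter delay mean that INADEQUATE is still suitable.

Where the signals remain broad, measure both tissues identically by 2D CP proton-driven spin diffusion. Use 30 ms mixing to confine most correlations to a single residue, since 400 ms could put another polymer's shifts on the list. At 600 MHz and room temperature, use 12 kHz spinning, a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Process with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the other.

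Now isolate the galactose. Extract the C4 slices at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal residues, and calculate the following for each:

difference = compression slice − k × opposite slice

Choose k to match the cellulose signal at 89 ppm, then repeat with larger and smaller values. Accept stable peak positions that together make a full galactose pattern. The backbone should give C1 at about 105 ppm, three carbons within 72–76 ppm, and C6 at about 62 ppm.

Compare the models with these positions, allowing for the breadth of the lines. Models that differ by less than the uncertainty cannot be ranked. Do not use difference areas to set galactan content or chain length, because opposite wood contributes some galactan and its other polymers do not cancel exactly.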